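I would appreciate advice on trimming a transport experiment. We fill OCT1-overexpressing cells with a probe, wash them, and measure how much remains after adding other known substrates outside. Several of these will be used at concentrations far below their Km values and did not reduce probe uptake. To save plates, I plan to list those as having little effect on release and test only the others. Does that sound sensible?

Keep those compounds in. Both of your filters describe entry, and a substrate that passes them can still inhibit exit, leaving about twice as much probe after two minutes. Blockade from inside is a plausible but unproven reason.

For every pair, preload for 60 minutes, wash twice, and add buffer with or without the partner. Collect cells immediately, within the first minute, and at 2, 5 and 10 minutes. Report retention relative to buffer, with empty-vector comparisons. How widely this happens is unknown, so let each measurement decide the direction and size.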